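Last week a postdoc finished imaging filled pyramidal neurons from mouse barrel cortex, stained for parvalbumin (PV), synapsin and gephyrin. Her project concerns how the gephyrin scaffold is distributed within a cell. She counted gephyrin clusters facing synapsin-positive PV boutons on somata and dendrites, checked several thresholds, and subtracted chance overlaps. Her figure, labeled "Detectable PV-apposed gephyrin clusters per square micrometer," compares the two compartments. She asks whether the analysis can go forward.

It can go forward as it stands. Requiring gephyrin causes trouble when clusters stand in for all PV synapses, because more somatic than dendritic synapses lack a detectable signal. Here the scaffold itself is the subject, and the figure claims only to count detectable clusters. A synapse without one is correctly left out of that quantity, so no receptor stain or correction for missed synapses is needed. Her threshold and chance-overlap controls suit the question. She should make the planned comparison and keep the same wording in her results.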